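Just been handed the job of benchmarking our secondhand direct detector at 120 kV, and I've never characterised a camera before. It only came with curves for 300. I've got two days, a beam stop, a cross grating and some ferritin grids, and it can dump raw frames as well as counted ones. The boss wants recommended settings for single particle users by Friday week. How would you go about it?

I would spend one day measuring dose rate response and DQE, and the second collecting ferritin. Check the counting first, because 120 kV electrons deposit more energy and can be miscounted with 300 kV settings.

- Take fresh dark and gain references. Inspect sparse raw frames, below 0.01 electrons per pixel per frame, for split or rejected events, and adjust thresholds if possible.
- Calibrate pixel size with the grating, refining it later against a ferritin model.
- Record flat fields at six to eight dose rates. Plot counts against beam current and find where they fall 5 to 10% below linearity.
- Record the slightly slanted beam stop edge and matching flats at three rates, then calculate MTF, noise power and DQE. Take repeats, as edge estimates can be unstable. Absolute DQE needs independently calibrated current, so otherwise report relative values.
- On day two, collect a few hundred movies at each of two rates on one grid, starting near 1 Å per pixel, 30 to 40 e/Å², 40 fractions and 0.5 to 1.5 µm underfocus. Compare resolution and B factors at equal particle numbers.

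Give your boss one page listing mode, magnification, dose rate, exposure and fractions, choosing the fastest rate that preserves quality. If counting misbehaves, test integrating mode.

Keep the raw frames so you can recount after your microscope time ends. Weak tails, probably backscatter, can pull large events' centroids off the entry point. If time allows, spread each large event's single count evenly over its pixels, keeping centroids for smaller ones. Start with five or more pixels as large, and compare ferritin FSCs with identical particles and alignments, since the cutoff and benefit may differ between cameras.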